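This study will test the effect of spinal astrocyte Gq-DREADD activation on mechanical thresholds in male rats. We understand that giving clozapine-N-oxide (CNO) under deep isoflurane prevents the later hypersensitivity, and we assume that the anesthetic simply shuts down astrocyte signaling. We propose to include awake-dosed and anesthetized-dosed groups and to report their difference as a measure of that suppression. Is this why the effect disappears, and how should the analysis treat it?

**Expected outcome.** Awake dosing causes mechanical hypersensitivity that resolves by about two days. Untouched rats dosed under deep isoflurane, maintained for 10–15 minutes, show no threshold change after recovery.

**Interpretation.** The reason is less secure than the effect. Under anesthesia, CNO still acts on C-fiber synapses, weakening them when given alone and strengthening them when paired with Aβ stimulation. This makes the absence of touch and movement the better-supported explanation, though some direct suppression by deep isoflurane remains possible. Our anesthetized group will differ in both drug exposure and sensory input, so the comparison cannot separate them.

**Procedure and analysis.** DREADD and control-vector rats will receive 3 mg/kg CNO intraperitoneally in each dosing condition. We will calculate each rat's von Frey change from baseline at about 1.5, 4.5, 24 and 48 hours. The primary contrast will be DREADD versus control vector among awake, freely moving rats, and the interaction between vector and dosing condition will be secondary. We will keep the conditions unpooled and report that interaction as an effect of dosing under anesthesia, without calling it astrocyte suppression.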